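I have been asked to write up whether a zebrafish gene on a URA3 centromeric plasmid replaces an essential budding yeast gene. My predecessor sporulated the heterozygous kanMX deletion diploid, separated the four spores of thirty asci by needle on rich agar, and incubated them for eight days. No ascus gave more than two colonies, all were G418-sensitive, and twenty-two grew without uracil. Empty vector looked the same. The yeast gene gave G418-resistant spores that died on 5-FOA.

I would distrust a negative from bulk Magic Marker plating, which can overlook real rescue, particularly weak rescue. These spores, however, were already dissected onto nonselective medium and given time to form small colonies. Twenty-two plasmid-bearing wild-type spores suggest that about as many deletion spores received the construct, comfortably above the usual fifteen. Both controls behaved.

Labs differ on how much plating misses, and I could check ours by comparing both assays, but this call does not depend on that. I will write "does not complement," noting that expression or localization could be responsible.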